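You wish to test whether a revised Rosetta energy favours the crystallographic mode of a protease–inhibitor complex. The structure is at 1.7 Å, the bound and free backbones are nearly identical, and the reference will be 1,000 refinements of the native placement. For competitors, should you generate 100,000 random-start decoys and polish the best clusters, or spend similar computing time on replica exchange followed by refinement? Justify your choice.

Model answer. Fixed backbones might seem to penalise the native unfairly, but these partners barely change shape on binding.

The real weakness is that one contestant is placed at its destination while the others must find theirs. Brief local searches explore little beyond their starting points, so the supplied answer can win simply because nothing better was visited.

Here the native begins inside its funnel, whereas a decoy must land within about 3–4 Å of a rival one for refinement to draw it in. The error therefore favours passing a faulty energy function.

Choose replica exchange. Even 100,000 random starts can miss deeper non-native funnels, and polishing clusters only improves those already found. Run four independent low-resolution simulations of five million steps, at three temperatures spanning mostly bound to mostly unbound, with about 25% swap acceptance. Discard the hottest level and interchain scores above +10, then refine everything else exactly as for the reference. A clearly deeper non-native basin means failure. Pass provisionally only if the simulations converge and the native stays clearly lowest, and otherwise report an inconclusive test.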